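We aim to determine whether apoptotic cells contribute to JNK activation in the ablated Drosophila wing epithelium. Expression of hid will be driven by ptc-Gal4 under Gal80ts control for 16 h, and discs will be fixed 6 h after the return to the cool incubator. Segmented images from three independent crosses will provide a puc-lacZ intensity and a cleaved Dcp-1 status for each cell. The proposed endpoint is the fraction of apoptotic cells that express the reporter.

The 16 h induction is the detail that will govern this endpoint. It leaves survivors labeled and apoptotic cells with strongly reduced reporter, whereas a 6 h induction with equal recovery labels both. A low fraction from the proposed samples alone cannot show that apoptotic cells never activate JNK.

The primary comparison will therefore include larvae reared at 18 °C, held at 30 °C for 6 h, and returned to 18 °C for 6 h. Less death is expected in this arm. We will also collect identically shifted discs without hid, and discs fixed directly after the short pulse, when caspases are active but the reporter has barely changed.

Dcp-1-positive and Dcp-1-negative cells will be summarized separately for each disc, within a driver domain marked by GFP. Labeled survivors will not be taken as evidence of signaling between cells, because they too experienced Hid.

Should both schedules label the same populations, we will retain the 16 h protocol and restrict our claim to the sampled times. Otherwise, we will proceed to a time course and report the endpoint by schedule.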